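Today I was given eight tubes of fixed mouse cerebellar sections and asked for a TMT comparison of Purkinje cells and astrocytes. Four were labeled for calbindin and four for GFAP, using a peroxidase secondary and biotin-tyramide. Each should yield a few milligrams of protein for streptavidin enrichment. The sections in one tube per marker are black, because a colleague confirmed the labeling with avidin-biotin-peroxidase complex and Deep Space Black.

I am keeping the black tubes as replicates. Discarding them over supposedly blocked biotin would raise my standard errors by about 15%, and hot detergent probably releases the avidin anyway. Each tube gets sonication in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, an hour at 99 °C, enrichment and its own channel. Since the evidence is limited, I will verify that the black samples cluster with their markers and match their unstained partners in raw signal and protein abundances. Only a consistent shift beyond replicate scatter would justify adjustment or exclusion.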